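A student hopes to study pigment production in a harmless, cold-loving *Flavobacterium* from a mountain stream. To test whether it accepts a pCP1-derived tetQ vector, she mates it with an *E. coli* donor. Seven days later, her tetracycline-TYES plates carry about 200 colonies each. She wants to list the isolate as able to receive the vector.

**Does her count establish transfer?**

No. In the related *F. psychrophilum*, hundreds of plasmid-free recipient colonies can appear on this medium by days 6–7.

**How can she tell whether her isolate does likewise?**

She must test it, using a matched mating with a plasmid-free donor. Similar counts make the selection uninformative.

**What should she then change?**

She should replace tetQ with aac(6′)-aph(2″) and try 10 µg/mL gentamicin. In *F. psychrophilum*, expect transconjugants in 3–4 days and a blank control. Her isolate still needs that control, restreaking and plasmid extraction.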